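Many processes work best when driven moderately, because extra drive also feeds something counterproductive. Yeast can be engineered to destroy a chosen protein when given the hormone auxin. A receptor links that protein to the disposal machinery, yet very abundant receptor can leave more protein behind, possibly by occupying the two partners separately. Even an essential helper can be oversupplied.

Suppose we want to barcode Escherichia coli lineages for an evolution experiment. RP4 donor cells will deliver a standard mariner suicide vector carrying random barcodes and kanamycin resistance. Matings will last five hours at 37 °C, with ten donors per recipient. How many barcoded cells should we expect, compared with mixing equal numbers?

Donors are the helper here, and a forecast of ten times more barcodes is likely to be too high. There may even be fewer. The damage differs from that in yeast, and so does the cure. Natural RP4 makes an entry-exclusion protein that limits further mating with its new host. Standard suicide vectors lack the gene, so surplus donors engage recipients repeatedly and can kill them.

Put that gene, trbK, inside the transposon with a promoter and ribosome-binding site active in the recipient, and check its fitness cost before tracking lineages. Compare vectors with and without it at 1:1 and 10:1, in triplicate, and choose by barcoded cells recovered per mating.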